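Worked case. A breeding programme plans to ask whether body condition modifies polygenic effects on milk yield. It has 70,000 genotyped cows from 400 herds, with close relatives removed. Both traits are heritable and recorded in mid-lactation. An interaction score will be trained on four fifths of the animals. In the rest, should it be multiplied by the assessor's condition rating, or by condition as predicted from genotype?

Notice that the proposed modifier could itself respond to the outcome. Whenever a predictor is assembled from something downstream of the outcome, the regression is partly explaining the outcome with a copy of itself.

Heavy milking draws on body reserves, so yield might alter genetic effects on condition. The rating would then contain a genetic value times yield. Training would pick up those variants, and the final product would hold roughly that genetic value squared times yield. Its coefficient would be biased upward, even with robust standard errors, and breeders could credit condition with an interaction that belongs to yield.

Choose the genotype-based prediction. Run an additive scan of condition in the training cows, and confirm that its score predicts condition in the others. Regress yield on its additive score, the assessor's rating, the interaction score, the interaction score times the condition score, and covariates including herd. Then exchange the traits, repeat everything, and correct for both tests. Support for this method is mainly simulated, so check calibration and power by simulating null and one-way interactions on these cattle genotypes.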